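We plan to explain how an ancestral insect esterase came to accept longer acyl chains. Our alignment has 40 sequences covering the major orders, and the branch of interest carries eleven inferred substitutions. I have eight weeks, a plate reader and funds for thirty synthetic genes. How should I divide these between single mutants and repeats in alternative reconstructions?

Both options would multiply tests of one kind, all fed by the same data. Such tests have a common blind spot, so their agreement feels stronger than it is. Yeast workers meet this when clearing, death staining and colony counts all say that a lawn ignores a killer strain. All three measure inhibition or death, and cells that merely change shape go unnoticed.

My mutants would all measure effect, while my alternative ancestors would all inherit those 40 sequences. If thinly sampled descendants acquired a residue separately, I might date it too early, and spend the budget confirming a substitution that never occurred on this branch. Consistent ancestral activities wouldn't warn me, nor would testing all eleven.

So sequence gathering comes before ordering. I'll add transcriptomes, early-branching members within each order and close outgroups, then re-estimate the tree and ancestors. I'll count origins and subsample to see whether placements stabilise. The genes go to surviving and newly listed candidates, their combinations, and a repeat of the strongest in another reconstruction.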